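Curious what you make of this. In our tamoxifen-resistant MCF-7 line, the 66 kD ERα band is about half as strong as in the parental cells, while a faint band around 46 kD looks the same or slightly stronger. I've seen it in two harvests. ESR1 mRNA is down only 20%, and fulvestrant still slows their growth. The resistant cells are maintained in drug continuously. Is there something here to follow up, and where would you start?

It's worth one controlled experiment, though my bet is that these cells have adapted to less ERα and still depend on it, as the fulvestrant response suggests. The lower band could be ERα46, a fragment or cross-reactivity, and it may only stand out because the 66 kD band fell.

I'd first compare both lines with and without tamoxifen in matched medium, including a week's washout, over three harvests. Tamoxifen usually stabilizes ERα, so the drop is interesting, but exposure currently confounds your comparison.

Blot with N- and C-terminal antibodies, since ERα46 lacks the N-terminus, and include ESR1 siRNA against a shared downstream exon. Lyse in hot SDS to limit proteolysis. If the band survives good knockdown, drop it. If it disappears and is C-terminal only, look for the alternative transcript.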